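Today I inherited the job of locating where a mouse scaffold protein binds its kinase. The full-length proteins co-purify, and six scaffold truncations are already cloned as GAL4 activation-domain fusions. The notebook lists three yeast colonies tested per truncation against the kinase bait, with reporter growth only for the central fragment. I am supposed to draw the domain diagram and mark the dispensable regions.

Those minus signs would carry my whole diagram, and three colonies cannot support them. Sometimes only 5–20% of colonies report a true interaction, although how often this happens is unknown. I will check the full-length pair first by patching 100 colonies individually and counting those that grow blue. Its responding fraction p sets my minimum sample, n ≥ ln(0.05)/ln(1 − p), which is 59 at 5%. Each truncation then gets 50–100 unpooled patches, matched by both empty-vector controls. I will accept a reproducible excess over background and label zeros "not detected".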